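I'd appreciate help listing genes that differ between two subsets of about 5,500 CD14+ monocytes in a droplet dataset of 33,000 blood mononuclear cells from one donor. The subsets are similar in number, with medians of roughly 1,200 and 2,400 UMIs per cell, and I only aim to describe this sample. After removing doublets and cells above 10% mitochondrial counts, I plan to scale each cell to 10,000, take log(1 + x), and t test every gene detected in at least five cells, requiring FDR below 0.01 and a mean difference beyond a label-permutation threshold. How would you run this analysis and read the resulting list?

The mean of log-normalised counts responds to how often a gene is detected as well as to its relative abundance, and detection depends on depth. The main question is therefore what would appear if the subsets had identical expression proportions.

Consider a gene making up one in 10,000 transcripts in both. At 1,200 UMIs it is detected in about 11% of cells, with a single count becoming 2.23 after transformation. At 2,400 UMIs it is detected in about 21%, with a single count becoming 1.64. The means are roughly 0.26 and 0.37, giving a t statistic above five with about 2,750 cells per subset. For a gene five times as abundant, the false difference is roughly 0.3. Scaling equalises the means before the logarithm, but not after it.

The permutation threshold offers little protection. Shuffling labels balances depth between groups, so it measures sampling noise of a few hundredths and omits the bias. The FDR cutoff and quality filters do not remove it either, and it applies even when describing one sample.

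Depth may also have created the subsets, if they were clustered from these same values. The twofold difference could reflect real RNA content or capture efficiency, but neither establishes gene-specific regulation.

As planned, the list will probably contain hundreds of spurious genes or more, mostly appearing higher in the deeper subset, mixed with any real markers. Instead, downsample raw counts until the subsets' UMI distributions match, then normalise and test, or use a negative binomial model with log total UMIs as an offset. Check that the subsets still separate after matching. To gauge the artefact, thin a random half of the deeper subset to 50% of its counts and run the original pipeline against the untouched half. Report genes that survive depth correction, with fold changes, as differences in relative expression within this sample.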